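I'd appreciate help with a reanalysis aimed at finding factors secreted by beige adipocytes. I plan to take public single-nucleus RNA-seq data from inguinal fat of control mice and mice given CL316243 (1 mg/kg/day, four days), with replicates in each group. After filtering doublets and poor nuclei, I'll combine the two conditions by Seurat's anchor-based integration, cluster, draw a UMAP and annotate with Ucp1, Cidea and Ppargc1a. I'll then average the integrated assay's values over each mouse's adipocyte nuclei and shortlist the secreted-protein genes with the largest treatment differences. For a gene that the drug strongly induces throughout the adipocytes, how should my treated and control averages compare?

The comparison depends on what the integrated values represent. Seurat finds anchors between similar nuclei in different datasets, treats their expression differences as technical offsets, and subtracts a locally weighted estimate of those offsets. Here the datasets also differ by treatment. If a gene rises throughout the adipocytes, nearly every treated-to-control adipocyte anchor contains that rise, so the algorithm treats it as something to remove.

This is likely to be a large effect, because a consistent shift across matched cells is exactly what the correction targets. Whether control values are raised or treated values lowered depends on the integration order, but the gap shrinks either way. Averaging by mouse cannot restore it, since the same bias affects every replicate. The integrated assay also normally contains only about 2,000 selected features, so some secreted-protein genes will be absent altogether.

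A separate concern is that integration could create or obscure an apparent beige cluster. CL316243 does induce a thermogenic programme in inguinal fat, and Ucp1, Cidea and Ppargc1a can be checked in the uncorrected data. Moreover, averaging over all adipocyte nuclei makes subcluster boundaries largely irrelevant. Beige nuclei with no good control counterpart might retain some differences, but that would make the ranking depend on how poorly they aligned.

The treated and control averages should therefore come out much closer than the true expression levels, possibly almost equal, even for a strongly induced gene. The shortlist would miss many of the best candidates. Integration can be kept for clustering and annotation, but the treatment comparison should use raw RNA-assay counts, summed over each mouse's adipocyte nuclei and analysed with edgeR or DESeq2, with mice as replicates. Secreted-protein genes can then be ranked from those results, where the induced gene should be clearly higher in treated mice, with Ucp1 serving as a positive control.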